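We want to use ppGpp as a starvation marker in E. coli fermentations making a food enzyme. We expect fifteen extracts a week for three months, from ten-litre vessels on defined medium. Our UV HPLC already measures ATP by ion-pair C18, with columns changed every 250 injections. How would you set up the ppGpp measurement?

Long-term monitoring assumes that the instrument responds in the last week as it did in the first. Slow fouling can break that assumption for one compound while leaving the established assay looking healthy.

On your column type, ppGpp can split after 30–50 injections, which is your third or fourth week. Divalent metals probably build up and catch its phosphates. Integrate only the sharp component and starving cultures will appear better fed.

Begin with a fresh column that tolerates pH 8, and make 50 mM EDTA, pH 8.0, a standing wash. Try 20–30 mL every 20–25 injections, with 5% acetonitrile on either side, then restore the ion-pair reagent. Check a ppGpp standard every ten injections and wash sooner if it deforms. Before committing, spike extracts at your intended alarm level. If washed C18 cannot measure that, give ppGpp its own anion-exchange run.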